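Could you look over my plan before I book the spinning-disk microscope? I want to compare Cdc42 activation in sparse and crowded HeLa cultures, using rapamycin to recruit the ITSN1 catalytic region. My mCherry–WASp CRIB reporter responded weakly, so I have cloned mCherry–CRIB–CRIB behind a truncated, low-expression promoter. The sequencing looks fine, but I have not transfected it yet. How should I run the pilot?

Build two alternatives first. Adjacent WASp CRIBs will probably outline your cells before rapamycin, despite that promoter, and the outline need not reflect Cdc42 activity. Make CRIB–mCherry–CRIB and dimericTomato–CRIB, which partly prevent this and relocate better than one domain.

The warning rests on qualitative evidence from one construct, so image all your versions unstimulated beside free fluorescent protein. Drop those with strong rims. Film the rest for five minutes after rapamycin, keeping expression low, and calculate 100 × (1 − after/before) from background-corrected cytosolic intensities. Expect the dimer to lead, at roughly 30% depletion.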